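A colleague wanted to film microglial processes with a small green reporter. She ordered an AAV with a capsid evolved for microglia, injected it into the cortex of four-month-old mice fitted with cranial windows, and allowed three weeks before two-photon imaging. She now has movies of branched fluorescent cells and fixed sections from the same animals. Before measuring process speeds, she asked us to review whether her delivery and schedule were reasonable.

Her choices were sound. A specialized capsid and a long wait can be wasted effort in neonatal mouse microglia cultured with serum. There, single-stranded AAV-DJ with CBh, at 5 × 10^4 genomes per cell, gives dim, uniform expression within two days without detectably raising inflammatory markers, although laboratories differ and a pilot is needed. Her cells, however, are in the living adult brain, where that shortcut cannot be assumed to work. She should keep her vector and schedule, confirm the labeled cells' identity by Iba1 staining, and measure the processes as planned.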